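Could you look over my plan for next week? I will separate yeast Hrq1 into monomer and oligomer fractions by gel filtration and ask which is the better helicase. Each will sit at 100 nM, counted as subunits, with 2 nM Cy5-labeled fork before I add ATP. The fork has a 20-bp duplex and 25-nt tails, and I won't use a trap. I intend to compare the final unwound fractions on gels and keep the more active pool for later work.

What catches my eye is that both fractions meet the fork before they meet ATP. On this substrate, monomeric and oligomeric Hrq1 each unwind more in the opposite order, and for monomer you should expect about double. Your plan would undersell both pools, and you might discard good protein as weak.

Split each fraction between two parallel reactions. Give one ATP and MgCl2 for 5 min at 37 °C, and start it with fork. Give the other fork and MgCl2 for an identical incubation, and start it with ATP. Keep your final 100 nM protein and 2 nM DNA, with 2 mM ATP and 10 mM MgCl2 throughout. Follow all four to their plateaus, which will fall short of complete unwinding.

ATP shifts oligomers toward smaller species, so describe each pool by its state when collected. That shift cannot account for the improvement in protein that is already monomeric.

Compare monomer with oligomer only within one order, and label every value accordingly. With the gain confirmed in your preparations, choose your pool on the ATP-first yields.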